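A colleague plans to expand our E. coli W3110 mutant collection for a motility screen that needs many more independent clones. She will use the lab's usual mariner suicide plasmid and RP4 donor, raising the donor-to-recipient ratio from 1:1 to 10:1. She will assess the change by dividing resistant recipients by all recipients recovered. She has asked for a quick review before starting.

This change could shrink her collection. The plasmid provides no entry exclusion, so at 10:1 the donors' transfer machinery leaves far fewer recoverable recipients, a loss her fraction cannot reveal. She should first insert the exclusion gene trbK within the transposon, under BBa_J23108 and a ribosome-binding site designed for 50,000 De Novo DNA calculator units. In E. coli, this yields tens of times more mutants at that ratio. She should then mate for 5 hours on LB agar at 30°C, counterselect donors and compare absolute mutant numbers per mating.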